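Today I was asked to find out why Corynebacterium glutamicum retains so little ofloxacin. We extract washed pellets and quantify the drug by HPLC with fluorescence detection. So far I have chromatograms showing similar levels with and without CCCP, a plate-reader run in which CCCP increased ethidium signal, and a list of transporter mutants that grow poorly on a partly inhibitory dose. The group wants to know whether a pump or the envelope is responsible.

Can I cross off the proton-driven transporters? No, because the dye only shows that CCCP affected the dye under plate-reader conditions. Substrates may differ in their sensitivity to the gradient, and dense suspensions or long incubations might weaken CCCP. Nobody knows how often this misleads, since the evidence is slim. I will match the conditions, but even then a null means only "no detectable CCCP effect."

1. I will take hits from across transporter families and confirm that knockdown sensitizes cells.

2. I will deplete each by inducible CRISPR interference, starting with 18–24 hours, alongside a non-targeting guide and same-family transporters that were not hits.

3. Afterward, I will fix half of each culture for one hour in paraformaldehyde, using 2% for ethidium and 4% for drug extraction. This stops pumping but preserves gross envelope defects.

4. To validate fixation in this species, I need CCCP to raise ethidium only in live cells, and a known wall defect to raise it in both.

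5. I will try 20 µM ofloxacin for four hours, followed by two cold washes. Accumulation is A = pellet signal / (initial medium signal × optical density), with both signals normalized to an internal standard.

6. The deciding quantity is R = A(depleted) / A(undepleted). Fixation shifts the baseline, so live and fixed cells each get their own ratio, across biological replicates. R above one only in live cells suggests efflux. R above one in both suggests a permeability defect, possibly with efflux too.

7. I will check calcein AM accumulation, which losing a selective pump should leave unchanged.

8. I will restore a guide-resistant gene with any operon partner, alongside a similarly expressed transport-inactive version. Only the active one should lower accumulation. Growth is a poor substitute because inactive protein can partly rescue it.

Agreement would support efflux without proving direct transport. Redundant pumps could hide an effect, and failed controls or metabolism-dependent uptake or breakdown would undermine the fixed comparison.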